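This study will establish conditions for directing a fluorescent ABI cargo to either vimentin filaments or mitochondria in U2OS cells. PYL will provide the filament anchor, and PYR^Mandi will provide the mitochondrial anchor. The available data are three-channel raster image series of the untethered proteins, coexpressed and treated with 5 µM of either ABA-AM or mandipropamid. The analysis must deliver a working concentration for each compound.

PYR^Mandi descends from an ABA receptor and will be exposed here to its parent's ligand. We therefore expect weak unintended binding at 5 µM ABA-AM, notwithstanding competing PYL, and no detectable response of PYL to mandipropamid. Simply maximizing intended binding would misdirect some cargo to mitochondria.

The primary outcome will be off-target efficiency. We will assess both ligands against both receptors, then reduce ABA-AM through 200 nM.

Raster spectral image correlation spectroscopy will be restricted to cells whose channel intensities agree within threefold. Each pair's score will be its cross-correlation amplitude divided by the smaller autocorrelation amplitude. Cross-correlations too noisy for a meaningful diffusion fit will score zero. Efficiency will equal (score − unlinked)/(tandem − unlinked), using same-day fluorophore controls.

We will accept doses giving below 10% unintended binding and adequate intended binding, judged separately for each ligand. Because 200 nM is only a provisional value from COS-7 cells, acceptance will also require selective cargo colocalization with the anchored receptors, measured at both structures before and after treatment.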